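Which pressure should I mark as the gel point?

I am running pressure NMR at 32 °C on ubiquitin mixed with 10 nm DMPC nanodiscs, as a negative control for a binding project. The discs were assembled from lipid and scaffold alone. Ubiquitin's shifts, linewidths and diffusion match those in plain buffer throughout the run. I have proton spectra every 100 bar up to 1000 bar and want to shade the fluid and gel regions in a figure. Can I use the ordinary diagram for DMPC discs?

Yes, the ordinary diagram suits this sample.

It becomes misleading when a protein is embedded in a small disc. Simulations suggest that the nearest two lipid shells then stay disordered to fit the protein's surface, and gelation of the remainder can come roughly 600 bar late. Your ubiquitin, however, behaves just as it does in buffer at every pressure. It is free in solution, and nothing was inserted during assembly, so these are empty discs. Their scaffold is already accounted for in an empty-disc diagram.

Estimate the midpoint by multiplying the distance above the melting temperature by about 60 bar/°C. With melting near 25 °C, that gives 60 × (32 − 25), or about 420 bar, with no protein correction.

Then plot the acyl-chain intensity from your existing spectra against pressure, choosing a signal with little ubiquitin overlap. Use the sigmoidal inflection to refine the estimate. Shade the lower pressures as mostly fluid and the higher ones as mostly gel, leaving a band between them because small discs gel gradually.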